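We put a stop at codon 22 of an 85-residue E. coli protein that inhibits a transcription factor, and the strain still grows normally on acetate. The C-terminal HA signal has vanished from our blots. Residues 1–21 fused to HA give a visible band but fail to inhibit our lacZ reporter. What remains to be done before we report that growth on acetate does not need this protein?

Reporting now could make a needed protein look dispensable. Your mutant's bare 21-residue peptide may inhibit fully even though the HA fusion cannot. How often tags do this is unknown, so test it.

Build a null with a stop at codon 2 and no usable downstream in-frame starts. Assay it beside wild type, the untagged codon-22 allele and an empty control. From normalized lacZ signals, calculate (null − mutant)/(null − wild type). Near one means inhibition survives, and near zero supports its loss. Let the null's growth on acetate decide your claim.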